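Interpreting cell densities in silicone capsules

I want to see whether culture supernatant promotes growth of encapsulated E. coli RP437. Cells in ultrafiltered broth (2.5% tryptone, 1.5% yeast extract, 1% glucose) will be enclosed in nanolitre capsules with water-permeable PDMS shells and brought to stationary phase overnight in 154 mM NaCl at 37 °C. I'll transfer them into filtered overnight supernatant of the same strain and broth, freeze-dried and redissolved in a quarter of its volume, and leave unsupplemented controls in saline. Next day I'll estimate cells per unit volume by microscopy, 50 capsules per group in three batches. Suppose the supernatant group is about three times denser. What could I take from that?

Let's write density as cells divided by volume, and ask which can change. PDMS passes water but largely blocks salts, sugars and peptides. After the first night, the capsule interior should therefore be near osmotic balance with saline, about 0.3 osmolar.

Now we estimate the new bath. The broth contains 40 g/L of digest and extract plus about 55 mM glucose, so it is roughly 0.25 to 0.35 osmolar. Growth consumes some solutes but produces acids and ammonium, leaving a similar total. Concentrating it fourfold gives roughly 0.9 to 1.3 osmolar, allowing for some loss of volatiles. Water will leave until the interior matches, taking a flexible capsule to about a third or a quarter of its volume. That alone gives the entire threefold increase, while the saline controls stay the same size.

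Is a day long enough? A 1 nL core has a radius of about 62 μm, and a threefold volume loss takes it to 43 μm. For a shell 10 to 20 μm thick, typical PDMS water permeability gives a rough initial shrinkage of a few micrometres per hour. So much or all of the change fits within the incubation, and a thin, soft shell will contract or buckle.

Against that, real growth needs the stationary cells to triple. Most nutrients in the supernatant cannot enter, and rising osmolarity works against growth. Small uncharged molecules might cross, but we have no reason to expect an effect that large from them.

We should therefore read the result as most likely osmotic shrinkage, with no evidence yet of growth promotion. We should measure core volumes before and after transfer and compare total cells per capsule, which will probably be about unchanged. We should also run saline matched to the concentrate's measured osmolality. Only extra cells per capsule over that control would support a growth effect.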